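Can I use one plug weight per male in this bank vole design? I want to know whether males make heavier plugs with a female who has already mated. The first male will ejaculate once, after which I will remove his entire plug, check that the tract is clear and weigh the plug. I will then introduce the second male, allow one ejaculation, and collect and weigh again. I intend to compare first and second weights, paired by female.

Yes, each weight belongs to the male who has just mated.

Ownership becomes a problem when the first male's material is still inside the female during the second ejaculation. Bank vole plugs recovered after that can contain protein from both males, even when they come out whole. If such a plug breaks, the piece by the cervix holds protein from both and the rear piece only from the second. Someone who allots one piece to each male then gives the first some of his rival's material.

In your design, the whole first plug is out before the second male arrives. The two plugs are never in the female together, so the order of collection tells you who made each. You have no need for isotope labelling or an indirect index of plug size. If a plug breaks as you remove it, put all the fragments from that collection on the balance together.

Handle both collections alike, assign each plug directly to its male, and run your paired comparison.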